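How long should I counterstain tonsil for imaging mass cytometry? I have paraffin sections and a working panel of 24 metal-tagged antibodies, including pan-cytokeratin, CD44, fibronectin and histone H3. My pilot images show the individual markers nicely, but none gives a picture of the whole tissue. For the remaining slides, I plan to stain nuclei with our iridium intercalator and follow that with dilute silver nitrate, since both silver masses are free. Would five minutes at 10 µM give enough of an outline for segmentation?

The instrument counts metal wherever it sits, so iridium in a deposit goes into the same channel as iridium bound to DNA. Silver nitrate applied after the intercalator can form flakes containing both metals, even at the dose you propose. Having free masses does not prevent this. The flakes can pass for nuclei and make silver and iridium correlate across cells, and deleting the silver channel leaves the false iridium behind. The outline may look convincing all the same.

Leave out the silver and get your outline from the antibodies:

1. After antibody incubation, wash twice in Tris-buffered saline (TBS).
2. Apply the iridium intercalator for ten minutes, then wash once in TBS for five minutes.
3. Dip briefly in doubly distilled water to remove salts, and dry overnight at room temperature.
4. After acquisition, inspect pan-cytokeratin, CD44 and fibronectin. Keep those that stain well, and confirm that together they cover the epithelium, lymphoid areas and stroma.
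5. Rescale each as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles as low and high.
6. Clip the values to between zero and one, average the channels, and segment using this composite with the nuclear image.

Check that iridium follows histone H3. Overlay the counterstain channels to look for shared flakes, calculate Pearson correlations between per-cell means, and trace anything unexpected back to the images.

This incompatibility is a practical observation, and its size, mechanism and dependence on concentration are unsettled. Chloride from TBS may contribute, but neither removing it nor diluting the silver is a proven remedy. If you must have silver, first stain spare sections with iridium only, silver only and both, washing with water before silver and starting near 10 µM. Proceed only if the combination leaves no flakes and preserves the nuclear pattern.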